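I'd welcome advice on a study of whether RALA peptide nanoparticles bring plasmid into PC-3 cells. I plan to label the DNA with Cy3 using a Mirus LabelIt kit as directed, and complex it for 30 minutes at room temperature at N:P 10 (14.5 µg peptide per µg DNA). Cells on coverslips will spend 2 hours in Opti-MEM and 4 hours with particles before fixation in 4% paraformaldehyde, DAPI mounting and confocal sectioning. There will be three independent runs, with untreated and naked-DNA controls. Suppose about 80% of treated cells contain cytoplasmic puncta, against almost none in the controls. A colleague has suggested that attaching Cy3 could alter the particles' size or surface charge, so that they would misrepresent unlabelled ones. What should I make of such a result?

Your colleague's concern depends on how much of each particle is dye. Label IT used as directed adds roughly one label per few tens of base pairs, attaching to bases and leaving the phosphates intact. That amounts to a few percent of the DNA's mass, and well under 1% of a mixture containing 14.5 times as much peptide. A small charge change could matter near neutrality, where complexes aggregate readily, but at N:P 10 you have a tenfold excess of positive charge. Labelling would have to be far heavier to plausibly decide whether these particles enter cells. Comparing size and zeta potential would document this, though your conclusion needn't wait for it.

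Cationic particles also stick to cell surfaces, which could inflate the count. Your confocal sections largely address that, provided you score puncta within the cell body, around the nucleus, in individual slices. Ambiguity at thin cell edges could trim the percentage but would hardly erase the contrast.

I would take the result as good evidence that RALA carries plasmid into most PC-3 cells within four hours, whereas naked DNA barely enters, and would expect unlabelled particles to behave similarly. Many puncta will be endosomal, so 80% describes uptake, and the fraction expressing the plasmid may be lower.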